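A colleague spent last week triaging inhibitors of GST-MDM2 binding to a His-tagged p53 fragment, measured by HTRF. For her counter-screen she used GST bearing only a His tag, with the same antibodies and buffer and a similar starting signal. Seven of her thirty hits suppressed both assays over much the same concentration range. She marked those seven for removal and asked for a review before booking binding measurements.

Her decision is sound. Counter-screen activity would be ambiguous if she had put both tags on MDM2, because a real ligand could affect that protein even without p53. Such hits would need to be kept until a tag-only control had been run. Her reagent, however, already consists of tags alone, with neither partner nor any relative present. Comparable inhibition there points to interference with the tags or the detection system. She should remove the seven and measure binding of the other twenty-three to MDM2 without GST.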